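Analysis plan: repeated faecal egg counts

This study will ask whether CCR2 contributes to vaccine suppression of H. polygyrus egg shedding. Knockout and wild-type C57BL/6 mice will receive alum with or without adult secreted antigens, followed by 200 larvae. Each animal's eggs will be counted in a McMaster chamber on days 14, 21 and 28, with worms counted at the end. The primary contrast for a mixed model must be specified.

Adjuvant-only knockouts die or require culling with intestinal bleeding on days 7–9, before any sampling, so no mixed model can recover the genotype-by-vaccination interaction. Vaccinated knockouts survive and clear luminal worms.

A 14-day pilot with humane endpoints will first establish survival in each arm. If losses are restricted to unvaccinated knockouts, the primary contrast will be vaccinated knockout versus vaccinated wild type, with wild-type adjuvant controls verifying challenge. Any clodronate extension will be piloted separately, because vaccinated recipients can also die. Survival by arm will accompany all egg and worm counts.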